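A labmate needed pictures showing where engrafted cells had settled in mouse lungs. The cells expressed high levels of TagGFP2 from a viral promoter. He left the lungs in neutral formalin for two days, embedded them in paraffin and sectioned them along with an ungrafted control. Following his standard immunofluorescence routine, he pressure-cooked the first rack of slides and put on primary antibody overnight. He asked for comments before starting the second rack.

The staining may work well, but he has skipped a much quicker route to his pictures. Formalin and wax do not always extinguish TagGFP2, and a cell rich in it can remain conspicuous despite considerable losses. The pressure cooker may have removed that residual light, so the first rack cannot tell him whether it was there.

From the second rack, he should take grafted and ungrafted slides and warm them near 60°C only until the paraffin liquefies. Two 3-minute xylene washes follow, then about 3 minutes in each of 95% ethanol, 75% ethanol and water. He can then apply an aqueous DAPI antifade and examine them straight away through widefield FITC filters. Both slides need the same unsaturated exposure. Convincing cells will have clear outlines, outshine comparable control tissue and lack matching red fluorescence.

The evidence is qualitative, and experience elsewhere is inconsistent, particularly with other reporters. He should therefore compare adjacent unstained and immunostained sections of a known graft. Agreement supports direct imaging for the remaining pictures. Faint or missing signal, or many extra stained cells, means he should keep using antibodies.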